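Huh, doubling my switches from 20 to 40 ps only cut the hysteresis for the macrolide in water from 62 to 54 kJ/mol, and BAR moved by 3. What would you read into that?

I'd read it as a process much slower than 40 ps, and I wouldn't trust BAR yet. Simple friction would have roughly halved the gap, to 31 kJ/mol. If 54 is the gap between mean works, you still dissipate about 11 kT each way, so overlap is probably poor and the shift of 3 could be noise or changing bias.

1. For a macrolide, my first suspect is that the end states favor different ring conformations or internal hydrogen bonds. Compare their torsions and group the works by starting conformer. If they separate, use replica exchange at the ends, then switch with the ring restrained to one basin, including the restraint free energies at both ends.

2. If you're inserting the whole molecule, water may be getting trapped inside it. Look for buried waters in high-work insertions. Growing a cavity from the center outward and adding charges last should help. So may soft-core enveloping distribution sampling, with a negative smoothing parameter and an offset moving linearly between the two end-state means of the energy difference. Lingering water then strengthens the coupling and is expelled earlier, though I wouldn't expect that to fix slow ring motion.

The quickest discriminator is about 20 switches each way at 40 ps, with both ends equilibrated under the same ring restraints. A collapsing gap implicates conformation, while a persistent one points to solvent.

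Skip 80 ps and try a small batch at 400 ps. If that still gives no overlap, move to equilibrium windows with solute tempering.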